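A hasty reader takes one glowing marker to mean that a cell expresses all three plasmids it was offered. For unknown reasons, many such cells don't, so output per fully expressing cell is understated. In general, counting cells as altered when they aren't weakens the apparent effect.

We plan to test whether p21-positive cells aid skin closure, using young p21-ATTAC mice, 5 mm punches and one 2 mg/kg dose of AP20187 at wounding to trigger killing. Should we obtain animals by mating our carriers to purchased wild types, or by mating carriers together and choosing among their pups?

Here, too, possession is being taken as proof of function, although the mechanisms may differ.

| Transfection | Wounding |
|---|---|
| Visible marker | Carrier genotype |
| Incompletely expressing cells | Target cells that survive |
| Understated output | Understated role in repair |

The first cross gives only heterozygous carriers, risking a false negative. This dose can delay closure in homozygotes yet leave heterozygotes unchanged, probably through insufficient caspase. Thus an extra copy can help, whereas extra DNA doesn't rescue lipid transfection.

Choose the second cross, and identify the homozygous quarter by genomic qPCR for both drug and vehicle groups. Dose just before wounding, because stored mRNA supplies p21 in about 90 minutes. Results vary across labs, so check depletion by staining p21 protein at 24 hours, layer by layer, and compare closure on days 1–3.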